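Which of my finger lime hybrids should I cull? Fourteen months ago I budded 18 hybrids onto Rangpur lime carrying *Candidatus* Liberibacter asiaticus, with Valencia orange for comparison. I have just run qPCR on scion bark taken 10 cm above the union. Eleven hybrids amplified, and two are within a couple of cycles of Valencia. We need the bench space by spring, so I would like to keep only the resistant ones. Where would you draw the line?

**Best answer:** The usual approach is to cull by bark Ct, but that can throw away resistant hybrids. Your Rangpur probably keeps feeding bacteria into the scion's phloem, and qPCR counts dead cells too. Stems can be positive right to the tip, occasionally as strongly as Valencia, while leaves stay negative and budwood transmits nothing. Sampling higher or moving the cutoff won't fix that, so cull nothing yet.

Put Valencia through all the following steps too. Start by calling Ct up to 34 positive, 34–36 suspect, and above 36 negative.

1. Confirm that every rootstock is infected. Bark readings of 28–33 are common and count.
2. Test midribs and young flush separately from stems, repeatedly, ideally for two years.
3. Graft two 3–5 cm pieces of apical budwood onto healthy sweet orange, saving part of each for qPCR. Avoid bark patches, which often fail. Tip-prune recipients at three months and test their leaves at 12 and 24 months.
4. If you can, test leaves of rooted cuttings at ten months, top-grafted sweet orange shoots, or clean psyllids caged on flush for 72 hours. Propagate now, since declining rootstocks can kill resistant scions too.
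5. Finally, cut scions to 5 cm above the union and test new leaves 30 days later. Regrowth pulls bacteria upward, and this takes no extra bench space.

Cull for reproducible leaf infection or transmission like Valencia's, never for decline alone. Keep hybrids whose leaves, regrowth, and recipients stay negative while the controls turn positive. Failed grafts and cuttings are missing data. Negative tips add confidence, but otherwise write "apparently resistant, with bacterial DNA in stems" and keep testing.

This advice rests on few genotypes and one rootstock. It cannot exclude low-level or transient infection, and it does not establish field resistance.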